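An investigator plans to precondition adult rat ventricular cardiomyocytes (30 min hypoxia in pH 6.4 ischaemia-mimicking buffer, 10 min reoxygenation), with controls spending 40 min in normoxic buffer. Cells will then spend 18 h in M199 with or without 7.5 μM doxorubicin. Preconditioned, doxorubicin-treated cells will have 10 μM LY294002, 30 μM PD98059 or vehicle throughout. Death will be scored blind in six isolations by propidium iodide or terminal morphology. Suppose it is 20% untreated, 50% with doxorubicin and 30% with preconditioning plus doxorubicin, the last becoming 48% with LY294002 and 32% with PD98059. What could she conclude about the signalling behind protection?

Let's put up the differences. Doxorubicin adds 30 points of death and preconditioning removes 20. LY294002 gives back 18 of those, while PD98059 gives back only two.

If we blamed PI3K and turned out wrong, where would the error have entered? LY294002 is present for 18 hours, only in preconditioned, doxorubicin-treated cells, so independent killing would look like lost protection. To move death from 30% to 48%, it would have to kill about a quarter of the cells that would otherwise survive. The same effect would take untreated death to roughly 40%, and doxorubicin death to roughly 63%. Doubling basal death is a lot to expect from 10 μM in quiescent adult myocytes. Some sensitisation to doxorubicin is more credible, since PI3K supports survival, but a return almost exactly to the unprotected level is more simply explained by blocked protection.

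Could we instead be wrongly excluding ERK? PD98059 would have to leave most of the relevant signalling intact. At 30 μM, present before the protective signal develops, it normally suppresses MEK activation substantially, so we are unlikely to be missing a dominant role.

Our likeliest reading is that protection depends on LY294002-sensitive signalling, probably PI3K/Akt, with no evident requirement for MEK/ERK. Before stating that firmly, she should add LY294002 to non-preconditioned cells with and without doxorubicin, where death staying near 50% and 20% would exclude added toxicity. Akt itself remains an inference, and continuous inhibition cannot tell us whether PI3K acts during preconditioning or during the later drug exposure.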